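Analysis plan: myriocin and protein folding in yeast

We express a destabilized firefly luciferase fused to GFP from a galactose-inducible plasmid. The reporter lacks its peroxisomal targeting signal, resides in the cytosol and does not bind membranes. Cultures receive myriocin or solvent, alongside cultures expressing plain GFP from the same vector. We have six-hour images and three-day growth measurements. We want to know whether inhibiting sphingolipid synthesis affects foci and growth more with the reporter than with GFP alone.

The choice of control depends on where the protein goes. When sphingolipid synthesis is disrupted, overexpressed proteins bound for the plasma membrane can collect in puncta and impair growth. Even harmless GFP does so if given a membrane anchor, while soluble GFP is unaffected. A test protein with that destination therefore needs an anchored GFP control.

Our reporter is cytosolic and does not bind membranes, so it places little load on membrane trafficking. Soluble GFP already shares its compartment, and we will use it as planned.

1. We will confirm comparable expression and check that GFP cells grow well at the chosen dose.
2. We will score the fraction of cells with foci on coded images, and compare the change caused by myriocin between constructs.
3. Separately, we will divide each construct's growth with myriocin by its growth with solvent, and compare these ratios across independent transformants.

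A larger rise in foci or a lower growth ratio will be reported as an effect of the luciferase fusion beyond that of GFP alone.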